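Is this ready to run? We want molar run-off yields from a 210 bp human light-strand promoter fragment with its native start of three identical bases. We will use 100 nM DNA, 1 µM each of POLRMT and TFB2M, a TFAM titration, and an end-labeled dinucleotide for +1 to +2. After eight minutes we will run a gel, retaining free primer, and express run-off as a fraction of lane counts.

Most people would ask about uneven loading, but taking a fraction within each lane cancels that.

What catches my eye is a primer shorter than the repeat it binds. It has more than one place to pair, and complementarity won't tell you what the enzyme then makes of it. Your dinucleotide slips when given the repeated nucleotide. It can also take on the +4 nucleotide too early, probably by misaligning, which leaves a dead-end trimer. Those counts stay in the lane total without reaching the run-off band, so expect the promoter to look too weak.

Make one change: use the +1 to +3 trinucleotide, labeled on its 5′ phosphate. It looks just as slippery, yet extends cleanly, and why is unknown. Don't shift it to +2 to +4 for an anchor, because that is the very trimer that goes nowhere. Confirm the run-off length with all four unlabeled NTPs, titrate primer until yield levels off, and then start.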